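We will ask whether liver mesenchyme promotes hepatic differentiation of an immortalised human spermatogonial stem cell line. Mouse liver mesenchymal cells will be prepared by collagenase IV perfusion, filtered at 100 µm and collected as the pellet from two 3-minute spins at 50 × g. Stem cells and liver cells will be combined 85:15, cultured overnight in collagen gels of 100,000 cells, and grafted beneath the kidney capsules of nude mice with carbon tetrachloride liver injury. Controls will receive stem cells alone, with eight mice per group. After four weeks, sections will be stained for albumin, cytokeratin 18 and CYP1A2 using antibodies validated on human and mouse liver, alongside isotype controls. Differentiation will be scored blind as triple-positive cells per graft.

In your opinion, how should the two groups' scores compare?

A misleading result here would be a graft full of convincingly stained cells that never came from the human line. Isotype controls would look clean because the staining would be specific, and the antibodies recognise both species. The question is therefore how many mouse hepatocytes could enter the graft.

Working backwards leads to the centrifugation. Brief spins at 50 × g after collagenase perfusion are the standard way to pellet hepatocytes. Stellate cells, fibroblasts and other small non-parenchymal cells mostly remain in the supernatant, and a 100 µm filter lets hepatocytes through. The supposed mesenchyme will thus be mainly hepatocytes, approaching 15,000 per gel. These already contain albumin, cytokeratin 18 and CYP1A2, and they can persist beneath the kidney capsule, helped by regenerative signals from the injured liver. Even an illustrative 5% survival would leave roughly 700 potentially triple-positive cells per graft. The stem-cell-only controls receive none and cannot reveal this contribution.

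The co-grafts should score higher, most likely because of surviving mouse hepatocytes, whether or not any human cells differentiate. That difference would not demonstrate induction by mesenchyme. Mesenchymal cells should instead be recovered from the low-speed supernatant, enriched by density separation or sorting, and checked for hepatocyte contamination. Grafts of the liver preparation alone should be added, and triple-positive cells counted only when they also carry a human-specific nuclear marker or a label introduced into the stem cell line.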